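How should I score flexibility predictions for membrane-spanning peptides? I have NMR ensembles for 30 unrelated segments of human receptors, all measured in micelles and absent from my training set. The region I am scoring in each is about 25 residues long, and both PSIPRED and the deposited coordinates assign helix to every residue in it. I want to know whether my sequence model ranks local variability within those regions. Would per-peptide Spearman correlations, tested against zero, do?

Every residue you score is helical, in both prediction and experiment, so your plan is suitable.

Correlations with ensemble spread can flatter a predictor when the scored region mixes loops with helices or strands. Loops usually vary more, and simply recognizing them earns a positive score. In that setting, the predictor needs to beat a rule ranking predicted coil above strand above helix. Here that rule would give all residues the same value. It could rank nothing, and its correlation would be undefined. Telling loops from helices cannot be the source of your signal.

Start by superposing each ensemble in sliding windows of ten residues. Give each residue its mean RMSD across the windows that include it. This stops a swing of one end of the helix from appearing as local variability all along that end.

Within each region, rank the RMSDs and the predictions, using average ranks for ties, and take the Pearson correlation of those ranks. Keep the peptides separate, since overall spread depends partly on how each structure was calculated.

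Report the median and range of the 30 correlations, and test them against zero with a Wilcoxon signed-rank test. The peptide is the right unit because neighboring residues are not independent. Plot the profiles too, as you normally would, so readers can see whether agreement extends through the region or lies mostly at its ends. For strongly negative cases, look for a disulfide or bound partner that the model could not know about.

I would not borrow performance grades from small soluble proteins, since they may not transfer to micelles. A simulation suited to membranes, started from one deposited model and scored identically, would provide context.

A significantly positive result supports saying that your model ranks local ensemble variability in these helices. Spread also depends on restraint coverage, so claims about the size or speed of motion need evidence such as relaxation measurements.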